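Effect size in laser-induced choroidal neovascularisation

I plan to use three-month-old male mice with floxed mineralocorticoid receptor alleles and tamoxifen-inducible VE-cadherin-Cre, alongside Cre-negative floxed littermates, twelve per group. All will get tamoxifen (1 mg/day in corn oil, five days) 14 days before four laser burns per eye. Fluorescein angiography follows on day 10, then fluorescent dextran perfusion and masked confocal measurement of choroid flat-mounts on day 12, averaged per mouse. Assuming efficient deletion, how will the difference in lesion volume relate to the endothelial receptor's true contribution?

Both groups share the floxed alleles, genetic background, tamoxifen and corn oil, so these should not create a difference between them. Inducing deletion in adults also avoids developmental compensation and largely spares the blood lineages that constitutive VE-cadherin-Cre would target.

The one unshared factor is Cre itself, which can slow endothelial proliferation while active in the nucleus. To inflate the effect, it would have to impair sprouting after the burns. Here it is activated in largely quiescent adult endothelium, and the gap before lasering lets tamoxifen and nuclear Cre fall substantially before new vessels grow, so an appreciable contribution is unlikely. Masked measurement limits scoring bias, and averaging burns per mouse gives twelve properly independent values per group.

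The difference in lesion volume should therefore be a fair estimate, within sampling error, of the endothelial receptor's net contribution to perfused neovascular growth at day 12 in male mice. If knockout lesions are 30% smaller, for example, roughly 30% of the normal lesion volume depends on that receptor.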